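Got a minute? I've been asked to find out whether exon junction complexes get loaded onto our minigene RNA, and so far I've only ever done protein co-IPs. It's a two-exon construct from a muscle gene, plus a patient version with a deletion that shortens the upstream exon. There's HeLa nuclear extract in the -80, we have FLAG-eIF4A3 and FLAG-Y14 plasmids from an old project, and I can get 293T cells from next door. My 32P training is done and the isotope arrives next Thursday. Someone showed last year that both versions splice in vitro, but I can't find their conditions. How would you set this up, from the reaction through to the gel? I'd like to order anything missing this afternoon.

I'd splice labelled RNA in HeLa extract supplemented with FLAG-eIF4A3 lysate, then do a FLAG IP. Check the patient exon's length first, as the EJC sits 20 to 24 nucleotides upstream of the junction and very short exons may not load it.

- Transfect 293T cells now with each plasmid and empty vector. Make whole-cell splicing extracts at 48 hours and check expression.
- Transcribe capped, UTP-labelled RNAs and gel-purify them. Include intronless versions as negatives and MINX or AdML as a positive.
- Start with 25 µl containing 30% nuclear extract, 10% 293T extract, 20 fmol RNA, 0.5 mM ATP, 20 mM creatine phosphate, 3 mM magnesium chloride and 60 mM KCl. Pilot 0 to 120 minutes at 30°C.
- Scale up, save 5% as input and bind to anti-FLAG beads for two hours at 4°C. Wash four times in 150 mM NaCl with 0.05% NP-40. Run half of each reaction with 1% Empigen BB throughout binding and washing. Assembled EJCs resist it without crosslinking, whereas eIF4A3 merely recruited to spliceosomes comes off. Compare the halves to check your yield.
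- Treat with proteinase K, phenol-extract, precipitate and run on an 8 to 10% urea gel.

Loading shows as Empigen-resistant recovery of spliced RNA over intronless RNA. Intermediates can also carry EJCs, which form before exon ligation. Normalise to spliced input, since the mutant may splice less efficiently, and confirm with Y14, which also works in Empigen.

Order anti-FLAG beads, Empigen BB, polymerase, cap analogue, NTPs, RNase inhibitor, creatine phosphate, proteinase K, phenol-chloroform, glycogen and urea gel reagents, and check that the isotope is alpha-labelled UTP.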